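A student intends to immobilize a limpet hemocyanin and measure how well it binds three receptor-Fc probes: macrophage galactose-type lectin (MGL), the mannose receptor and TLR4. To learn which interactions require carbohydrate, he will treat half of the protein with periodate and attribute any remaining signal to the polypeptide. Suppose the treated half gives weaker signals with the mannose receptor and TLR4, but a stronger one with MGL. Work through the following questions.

**1. Can he conclude that MGL binds the polypeptide?**

No. Periodate cleaves vicinal diols into reactive aldehydes and spares sugars that lack them, so his treated sample is a chemically modified glycoprotein. On plate-bound keyhole limpet and Fissurella hemocyanins, oxidation takes MGL binding from low to substantial while reducing binding of the other two receptors. Those two losses therefore do not show that the sample is free of sugar.

**2. How should he set up the experiment?**

The essential change is to test native, oxidized and PNGase F-treated protein together against each receptor. The digest is not sugar-free either, but it shows which effects are specific to periodate.

If denaturation aggregates the protein, he can start by dialyzing 1 mg against 130 mM glycine, 2.5 mM EDTA, pH 8.6. He heats it at 60 or 100 °C for 15 minutes, cools it, and digests with 2 μl PNGase F for 24 hours at 37 °C. This keeps hemocyanin soluble but leaves more glycan. It also disrupts quaternary structure, so he includes dissociated, undigested protein, which binds like native hemocyanin.

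He dialyzes treated samples into Tris buffer with 5 mM each of magnesium and calcium chloride, pH 7.2, and coats all forms at equal concentration overnight at 4 °C. After blocking, he adds 1 μg/ml receptor-Fc in TBS with 10 mM calcium chloride for two hours at room temperature, washes, and detects with enzyme-conjugated anti-IgG.

**3. How should he follow up and report the results?**

He repeats the MGL assay on native and oxidized protein with galactose, mannose or EDTA. Inhibition by all but mannose supports sugar recognition, though it does not prove that hidden galactose was exposed. If the gain persists, the first thing to try is reducing residual aldehydes and retesting.

He should expect the digest to leave MGL near native and lower the other two signals. He then reports glycan involvement for the mannose receptor and TLR4, and an oxidation-specific increase for MGL.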